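How can a working assay overlook something plentiful? Sequencing that captures RNA ends bearing one phosphate cannot see ends bearing a hydroxyl. In a Bacillus mutant, certain hydroxyl ends register only after an unidentified activity trims off two nucleotides, so the original cut appears to be missing.

Similarly, the protein antithrombin is used to detect a particular sulfate modification on cell-surface sugars, but recognises it only in certain surroundings. Deleting one enzyme can abolish binding while leaving most of the modification. Both assays respond to a narrower class than their users intend.

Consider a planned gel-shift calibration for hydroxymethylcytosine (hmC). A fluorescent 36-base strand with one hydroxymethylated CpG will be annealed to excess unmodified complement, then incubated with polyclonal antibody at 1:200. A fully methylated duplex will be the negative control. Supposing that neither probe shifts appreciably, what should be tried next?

This calibration lets a single presentation of the target stand for all of them. Like the sulfate, hmC has surroundings, and like the hydroxyl end, it may be present but uncapturable. Here it faces unmodified C, and a blank lane could wrongly condemn either the synthesis or the antibody.

The parallels supply no mechanism, and none is known. Nevertheless, at least one polyclonal barely binds hmC/C even at high concentration, although it binds hmC paired with methylcytosine (mC) or hmC. It also barely binds mC/mC, so mC can assist recognition without being recognised alone.

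Change the complement before ordering replacements. Prepare otherwise identical hmC/C, hmC/mC, hmC/hmC, mC/mC and C/C duplexes, with single-stranded hmC DNA as a positive control. Titrate antibody against about 0.75 nM probe and calculate shifted/(shifted + free). If hmC/mC outperforms hmC/C while mC/mC stays unbound, your lot depends on the partner strand, and each pairing needs its own calibration.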